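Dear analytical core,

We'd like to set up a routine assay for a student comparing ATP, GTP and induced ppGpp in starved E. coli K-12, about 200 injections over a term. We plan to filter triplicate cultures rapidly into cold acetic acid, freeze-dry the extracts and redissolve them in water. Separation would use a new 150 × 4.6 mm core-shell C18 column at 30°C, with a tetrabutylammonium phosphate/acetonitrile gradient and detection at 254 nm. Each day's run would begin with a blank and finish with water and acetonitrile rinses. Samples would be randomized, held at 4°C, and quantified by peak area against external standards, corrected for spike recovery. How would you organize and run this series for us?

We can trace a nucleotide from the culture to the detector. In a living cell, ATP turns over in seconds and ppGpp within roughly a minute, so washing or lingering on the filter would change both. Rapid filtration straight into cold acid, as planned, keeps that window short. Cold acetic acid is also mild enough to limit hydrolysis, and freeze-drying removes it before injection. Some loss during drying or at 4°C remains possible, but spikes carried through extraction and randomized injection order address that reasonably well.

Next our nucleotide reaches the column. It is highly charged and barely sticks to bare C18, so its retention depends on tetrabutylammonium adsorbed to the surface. Equilibrating each morning restores that coating. Will the surface otherwise be the same at the hundredth injection as at the first? Each extract may leave something that our rinses cannot remove, but we cannot reason out whether it will affect these peaks.

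Here we have to rely on what has been found experimentally for bacterial extracts on such columns, though the data are sparse. The ppGpp peak can separate into a sharp part and an overlapping flat part early in the column's life, after a few dozen injections. We would then risk undercounting ppGpp for most of the term while ATP and GTP seemed fine. Divalent metals binding the phosphate groups are probably responsible, though the evidence is indirect, resting on recovery after EDTA washing.

I would add two things from the start. Using a column rated for pH 8, we wash with 50 mM EDTA at that pH every 20 to 25 injections, with 5% acetonitrile on either side, and then rebuild the ion-pair coating. We also inspect a ppGpp standard every ten injections and shorten the interval if its shape changes.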